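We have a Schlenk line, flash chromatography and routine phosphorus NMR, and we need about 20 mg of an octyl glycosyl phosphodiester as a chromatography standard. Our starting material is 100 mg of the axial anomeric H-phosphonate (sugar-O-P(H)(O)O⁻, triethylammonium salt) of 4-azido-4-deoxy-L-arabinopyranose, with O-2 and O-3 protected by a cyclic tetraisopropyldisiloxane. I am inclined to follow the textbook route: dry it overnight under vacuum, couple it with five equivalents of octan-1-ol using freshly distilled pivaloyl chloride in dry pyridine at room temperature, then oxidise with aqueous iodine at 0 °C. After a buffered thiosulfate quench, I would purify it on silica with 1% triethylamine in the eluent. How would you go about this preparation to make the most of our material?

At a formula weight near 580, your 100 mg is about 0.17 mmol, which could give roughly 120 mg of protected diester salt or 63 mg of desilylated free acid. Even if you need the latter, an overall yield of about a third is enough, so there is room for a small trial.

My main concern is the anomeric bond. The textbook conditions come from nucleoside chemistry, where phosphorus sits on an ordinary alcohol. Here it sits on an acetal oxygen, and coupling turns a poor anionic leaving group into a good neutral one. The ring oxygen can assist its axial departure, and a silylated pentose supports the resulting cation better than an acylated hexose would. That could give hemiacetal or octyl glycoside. Could the solvent attack that carbon too? Pyridine is an unhindered nucleophile in enormous excess, during both coupling and the usual iodine oxidation. The electron-withdrawing azide should slow displacement, so the structure alone cannot tell me how much sugar would be lost. It is an empirical matter that the N-glycosyl pyridinium salt can become a major by-product with such sugars, and that hindered 2,6-lutidine gives useful, though slow, coupling.

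Replace pyridine with lutidine throughout, then. Take up your dried material in about 3 mL, add five equivalents of octanol, and then add 4.5 equivalents of pivaloyl chloride dropwise at room temperature. Allow about a day, checking aliquots by phosphorus NMR so that you stop at completion and limit opening of the disiloxane. Cool to 0 °C and treat for one hour with 1.5 equivalents of iodine in 50:1 lutidine/water. Your buffered quench and column can stay. A yield near 40% is a reasonable expectation, though it rests on few examples. That comfortably covers a protected standard, with little to spare if you must desilylate.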